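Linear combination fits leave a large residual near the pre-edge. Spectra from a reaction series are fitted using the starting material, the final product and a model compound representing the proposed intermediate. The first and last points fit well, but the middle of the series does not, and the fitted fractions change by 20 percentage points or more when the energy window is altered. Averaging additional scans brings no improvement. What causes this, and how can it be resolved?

Most likely, the model compound does not match the real intermediate. Good endpoint fits are expected because those spectra are in your basis, while the misfit appears where the intermediate is most abundant. The pre-edge is especially sensitive to symmetry and covalency, so even a plausible model can fail there. The error is systematic, which is why averaging does not help, and the current fractions should not be reported.

The next possibility is an additional species, such as a second intermediate or side product. To distinguish these, overlay the residuals and run principal component analysis on the series. One residual shape that grows and decays, with three significant components (without mean centering), points to a wrong model. A changing shape and a fourth component suggest a missing species.

Also check for an energy or normalization mismatch, particularly if the model was measured separately. A derivative-shaped residual at the edge suggests an offset, so align the foils and normalize identically. A concentrated solid measured in fluorescence may be self-absorbed, inflating its pre-edge, and should be remeasured diluted or in transmission. Compare first and last scans of a middle sample too. If they differ, the intermediate is being damaged and needs shorter exposures on fresh spots.

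If the model is at fault, recover the intermediate's spectrum by multivariate curve resolution. Fix the two endpoint spectra, require nonnegative fractions summing to one, and add a fourth component only if justified. Start with about 20 eV below to 30 eV above the edge. The solution is rarely unique, so constrain it with kinetics or independent fractions from UV-visible, EPR or Mössbauer spectroscopy. Success means residuals near the noise and fractions stable within about five points across windows.

If it remains ambiguous, prepare a sample at maximum intermediate yield, measure its composition independently and subtract the endpoint contributions. Then compare that spectrum with calculations for candidate structures.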